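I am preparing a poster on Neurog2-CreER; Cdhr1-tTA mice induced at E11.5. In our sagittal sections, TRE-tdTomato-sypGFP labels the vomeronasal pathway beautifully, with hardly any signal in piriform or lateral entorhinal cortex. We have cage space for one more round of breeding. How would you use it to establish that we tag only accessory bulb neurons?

Labeled axons arise when a neuron both recombines and expresses enough reporter to be seen. Your reporter barely shows main bulb mitral cells, so a mixed population will look accessory-specific however many mice you breed.

Split the cages between two tests. Induce your existing line at E12.5, when mitral tagging is greatest. If mitral axons remain invisible, your empty cortex cannot exclude them. Then repeat E11.5 with ROSA26-TRE-mGFP, matching drivers and dose, and expect both pathways. On the poster, name the reporter and say that other populations may also be tagged.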